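Dear student,

A slice of mouse brain can glow on a daily cycle when its clock protein PER2 is fused to luciferase. The rhythm looks ordinary, yet adding PER2's partner CRY1 lengthens it less than in a line with native PER2. The fusion may be responsible, though the lines could differ otherwise.

Likewise, a tagged bacterial resistance protein can protect fully against tiamulin but less well against its relative retapamulin. Contact between the tagged end and the ribosome might contribute. Both engineered proteins look normal until challenged in a particular way, which brings me to your project.

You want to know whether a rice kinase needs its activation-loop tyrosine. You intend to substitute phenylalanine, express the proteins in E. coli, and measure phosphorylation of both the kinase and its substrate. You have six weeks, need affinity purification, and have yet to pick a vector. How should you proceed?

Affinity purification will give you a fusion too. Active wild type would be your ordinary rhythm or your tiamulin result, while the mutation is the new challenge. A tag could magnify or conceal its effect, so your choice of vector might decide your conclusion.

In at least one plant kinase, this substitution leaves an MBP fusion working and a GST fusion almost inert, while wild type works as either. Perhaps MBP stabilises the mutant, or GST's dimerisation aggravates it. Repeating the assay or changing the detection would not reveal the discrepancy.

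So pick both vectors. Purify wild type, mutant and kinase-dead protein from each in parallel, then cleave and remove the tag from a portion, remembering that folding differences may persist. Measure both reactions at equal molarity in the linear range. Give a verdict on the tyrosine only if the formats agree. Otherwise, report the dependence on construct and examine aggregation, stability and loop phosphorylation.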